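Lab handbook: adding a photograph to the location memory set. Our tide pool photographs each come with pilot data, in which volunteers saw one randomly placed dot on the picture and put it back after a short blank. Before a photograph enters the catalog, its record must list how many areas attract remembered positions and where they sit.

Collect iterated reproductions before completing the record. Fitting prototypes to the pilot imposes a count that may be too low, wherever you place them, and shrinks extended areas to points.

1. Seed about 500 chains uniformly, so that no area starts with an advantage.
2. Display photograph and dot for one second, blank for one second, and shift the photograph randomly for the response, so that screen position cannot help.
3. Hand each answer to someone new to that chain, for about 20 generations. This compounds biases too weak to see in one pass.
4. Compare late generations and continue if they differ, because a drifting map is unfinished.
5. Apply Gaussian smoothing at about 0.04 of image size. Record each region's position, strength and elongation, since attraction is graded and often follows edges and vertices.
6. Retain peaks that survive halving the chains and changing the width, because others may be noise.
7. Test whether neighboring errors align above chance, since unbiased responses also collect where noise is low.
8. Enter exposure and smoothing beside the count, since both affect it.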